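If yeast stops growing on an inhibitor of the protein Hsp104, a microbiologist might reasonably infer that growth requires Hsp104. But the inhibitor, guanidine, has a separate toxicity at room temperature, possibly involving membrane sterols, and the protein itself is dispensable.

Someone imaging neurons might be equally confident that a chloride channel blocker cannot increase cellular chloride. It can, probably because it also changes the voltage that drives chloride through other pathways. In each case, the drug's label omits an action that shapes the result.

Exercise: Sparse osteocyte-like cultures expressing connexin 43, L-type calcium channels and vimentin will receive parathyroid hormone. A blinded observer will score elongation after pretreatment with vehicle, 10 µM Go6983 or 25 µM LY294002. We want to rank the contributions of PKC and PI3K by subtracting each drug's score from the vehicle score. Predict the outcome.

Solution: Subtraction awards a target everything its drug does. Expect both drugs to block elongation, so that each kinase seems responsible for most of it. The omitted action, corresponding to cold toxicity or altered voltage, may be on L-type channels, which both compounds reportedly affect. Because these channels appear to promote elongation, the likely error is overestimation, as in yeast, rather than reversal.

The two scores may thus measure the same off-target, and no amount of replication, viability testing or phosphorylation blotting would show it. Before ranking anything, repeat with unrelated inhibitors, including replenished wortmannin at up to 1 µM, and verify their activity. Test PMA without hormone. Block the channel using both nifedipine and diltiazem, titrating because high doses have side effects too. Withhold a score from any kinase whose independent inhibitors disagree.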